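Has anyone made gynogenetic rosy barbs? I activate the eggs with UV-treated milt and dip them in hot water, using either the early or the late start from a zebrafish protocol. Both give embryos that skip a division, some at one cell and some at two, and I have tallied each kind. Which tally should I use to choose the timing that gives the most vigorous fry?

Skipping a division indicates doubling, which is separate from surviving heat, so neither tally will tell you. In zebrafish, what matters is the stage heated. Tolerance is greatest for about two minutes after the pronuclei fuse and before prophase begins, around 18 minutes at 28 °C, between the standard early and late starts. This is unverified in barbs, so test it. Locate the end of fusion by staining DNA and tubulin in timed, unheated samples. Bracket it with shocks two minutes apart, keep both stall types, and compare body shape and swim bladder inflation.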